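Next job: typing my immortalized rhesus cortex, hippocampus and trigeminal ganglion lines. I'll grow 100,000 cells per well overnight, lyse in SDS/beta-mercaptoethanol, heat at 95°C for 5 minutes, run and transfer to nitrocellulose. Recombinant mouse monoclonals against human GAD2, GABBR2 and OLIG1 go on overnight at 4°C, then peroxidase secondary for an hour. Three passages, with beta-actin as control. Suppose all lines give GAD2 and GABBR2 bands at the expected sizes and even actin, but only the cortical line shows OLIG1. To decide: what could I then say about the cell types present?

The straightforward reading is that all three lines contain cells with GABAergic features, and that the cortical line also contains cells with oligodendrocyte-lineage features. GAD2 carries most of the first conclusion because it makes GABA. GABBR2 is a receptor subunit found in both inhibitory and excitatory neurons and in some glia, so it supports neural character more generally. OLIG1 is expressed in precursors as well as mature oligodendrocytes, so it points to lineage without fixing maturity.

Could antibodies against human proteins be missing the rhesus versions and hiding a cell type? For that to explain the two OLIG1 blanks, the antibody would have to fail on rhesus OLIG1. But it gives a band in the cortical line, which is the same species and should carry the same epitope. A species mismatch would affect all three lines alike. The GAD2 and GABBR2 antibodies also give bands at the expected sizes in every line, as one would expect from how similar human and macaque proteins are. Failed cross-reactivity therefore doesn't explain this pattern, and I have no reason to replace the antibodies.

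Even actin argues against underloading of the hippocampal and trigeminal lanes, and agreement across three passages would show that the difference is stable over that span. The trigeminal result also fits the anatomy, since the ganglion's glia are Schwann and satellite cells.

So the reading holds, at the level of whole cultures, since a lysate doesn't give proportions or show which cells carry which marker. I can record all three lines as GAD2- and GABBR2-positive, consistent with GABAergic neuron-like cells. The cortical line additionally expresses OLIG1, consistent with an oligodendrocyte-lineage component, while the hippocampal and trigeminal lines have no detectable OLIG1 under these culture conditions.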